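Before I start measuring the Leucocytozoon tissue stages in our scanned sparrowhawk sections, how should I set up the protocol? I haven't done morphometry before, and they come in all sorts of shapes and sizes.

Start with a pilot of about 30 structures from several birds, and use it to fix what counts as a parasite and where its boundary lies. Have an experienced reader check these, because Haemoproteus and Sarcocystis stages can be mistaken for Leucocytozoon, even in a PCR-positive bird. Record features such as cytomeres, a wall and an enlarged host nucleus, and allow an uncertain category. Avoid defining stages by size, as that makes later size comparisons circular.

QuPath is free and suits this job. Check the pixel calibration, ideally around 0.25 µm per pixel for a 40x scan, and use sections with the same stain and thickness. Search the whole section on a grid, or sample tiles systematically from a random start if parasites are plentiful. Use one section per block to avoid measuring anything twice, and record the tissue area searched so you can report profiles per mm².

Trace each outline by hand at a fixed zoom, and make area your main measurement because it copes with irregular shapes. Add maximum and minimum Feret diameters, which are the widest and narrowest calliper widths. Trace inside any capsule, measuring its thickness and the host nucleus separately. Count but don't measure torn, folded or incomplete examples. Very small stages may need an oil immersion objective.

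Measure lobes within one wall together, but don't assume they are one megalomeront, since ordinary meronts packed inside a vessel can look similar. If neighbouring sections show no enlarged host nucleus, look for a cellular lining, red cells inside and branches, and request smooth muscle actin staining. No feature is decisive alone, so record a separate cluster measurement when staining and anatomy agree, and otherwise leave the stage undetermined.

These are profile sizes, since most cuts miss the centre and processing shrinks tissue. That is fine for comparing similarly prepared material, but if you need maximum diameters, follow a subset through serial sections and take the largest profile.

Export one row per structure with bird, organ, slide and category, and keep the annotations. Remeasure 10 to 20 percent blind, ideally with a second reader, aiming for areas within about 10 percent. Report medians and ranges by stage and organ, and use the bird as the unit of analysis so that one heavy infection cannot dominate.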